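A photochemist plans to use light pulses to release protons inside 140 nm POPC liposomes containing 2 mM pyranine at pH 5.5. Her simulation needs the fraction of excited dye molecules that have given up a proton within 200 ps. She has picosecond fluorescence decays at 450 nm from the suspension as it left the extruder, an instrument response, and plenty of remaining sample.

The fraction depends on the trapped dye's transfer rate k, so begin with what the detector sees. Excited protonated dye disappears through transfer and through ordinary decay, with τ ≈ 5.5 ns. Before recombination matters,

I(t) ∝ [w exp(−k_out t) + (1 − w)exp(−kt)]exp(−t/τ),

where w is the external share of the signal. After extrusion, w is nearly one, so her existing curves give the bulk rate, about 9 ns⁻¹. That rate need not hold inside, where inner-leaflet lipid greatly outnumbers dye and probably interacts with it.

She should gel-filter the sample and promptly remeasure. With w near zero,

I(t)exp(t/τ) ∝ exp(−kt).

Fit the early decay, including the instrument response, starting at 5 ns⁻¹ and allowing 2–12 ns⁻¹. Integrating the transfer flux then gives the fraction released, ignoring recapture:

F(t) = [k/(k + 1/τ)][1 − exp(−(k + 1/τ)t)].

At 0.2 ns, 5 ns⁻¹ gives about 60%, whereas the bulk rate gives about 80%. The starting value has limited support, so her simulation should use her own fitted effective rate.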